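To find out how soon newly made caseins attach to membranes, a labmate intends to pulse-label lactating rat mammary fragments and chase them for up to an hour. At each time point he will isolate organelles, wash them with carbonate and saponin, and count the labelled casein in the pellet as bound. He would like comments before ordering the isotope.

The extraction needs changing. Carbonate leaves a little luminal β-casein in these organelles despite saponin, so free cargo could be scored as bound, even after flotation.

Saponin at 0.1% in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20 removes β-casein better while sparing some αs1-casein. He should extract for 30 minutes at 4°C with protease inhibitors, then pellet, wash and float the membranes. Only time points showing β-casein clearance and floating calnexin should enter his curve.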